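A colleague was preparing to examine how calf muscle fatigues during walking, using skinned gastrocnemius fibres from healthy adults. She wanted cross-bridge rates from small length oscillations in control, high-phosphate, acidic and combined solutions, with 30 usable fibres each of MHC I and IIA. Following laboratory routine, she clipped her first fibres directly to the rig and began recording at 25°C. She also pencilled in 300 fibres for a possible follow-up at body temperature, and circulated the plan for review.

The main experiment should be at 37°C, and it probably needs about a third of those fibres. Phosphate with acidosis can slow IIA kinetics at 25°C but speed them at 37°C, so her current recordings could point the wrong way.

Both the cool bath and the large reserve assume that warmth inevitably ruins fast fibres. That weakness appears to depend on the protocol. With the following steps taken together, losses of around one in twenty are a reasonable starting expectation for both types, even over three minutes of activation.

1. She should fix each end with dye-marked glutaraldehyde, leaving 1–2 mm between, and attach fresh T-clips over the fixed parts.
2. The solutions need 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Each fibre should be set to 2.65 µm per sarcomere, fully activated once at 15°C, relaxed and readjusted.
4. It is then warmed to 37°C in relaxing solution over 1–2 minutes, rezeroed for force, and moved through low-EGTA pre-activating solution.
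5. She should record plateau tension in the four solutions in random order, then repeat that order without relaxation, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds each.
6. Fitting Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), with angular frequency ω and α = 1/s, gives the force-production and detachment rates, 2πb and 2πc.
7. A poor fit or a tension drop above 10% across a sweep disqualifies the fibre.

The total is 30/[(1 − exclusion fraction) × scarcer type's share]. A provisional share of 35% gives 91 fibres at 5% loss, or 98 at a cautious 12%, before preparation breakages.

Those rates derive from older adults' vastus lateralis in a single laboratory. She should check them against her first calf fibres and gels, comparing tension loss across types and solutions. Exclusions well above 12% call for inspecting fixation and handling before any cooling.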